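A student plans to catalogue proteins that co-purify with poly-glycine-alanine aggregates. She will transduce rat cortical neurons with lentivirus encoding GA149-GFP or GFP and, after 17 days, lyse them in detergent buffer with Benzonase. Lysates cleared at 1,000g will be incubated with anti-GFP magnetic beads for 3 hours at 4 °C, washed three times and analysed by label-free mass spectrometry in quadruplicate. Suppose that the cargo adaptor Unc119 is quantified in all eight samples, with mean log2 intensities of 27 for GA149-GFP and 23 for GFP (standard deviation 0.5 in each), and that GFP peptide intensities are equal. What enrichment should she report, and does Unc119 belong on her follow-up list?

She should report about 16-fold enrichment, and Unc119 belongs on her follow-up list.

The difference in mean log2 intensity is 27 − 23 = 4, and 2⁴ = 16. With four replicates per group and a standard deviation of 0.5, the standard error of that difference is about 0.35. This gives t ≈ 11 on six degrees of freedom and a 95% confidence interval of roughly 9- to 29-fold. A result this strong should comfortably survive correction for multiple testing, and because Unc119 was quantified in all eight samples, it owes nothing to imputed values.

Could Unc119 simply be binding the GFP tag? If so, equal amounts of GFP should bring down similar amounts of it. The GFP peptide intensities are equal, and both groups share the same beads and washes, so binding to tag or beads can account for only about one sixteenth of the signal in the fusion samples. The excess depends on poly-GA, and she can list Unc119 as a protein that co-purifies with it.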